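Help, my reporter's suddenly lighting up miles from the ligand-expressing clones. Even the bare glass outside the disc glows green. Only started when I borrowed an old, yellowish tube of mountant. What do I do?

Switch to fresh mountant, because the old tube is almost certainly fluorescing. Bare glass can't express your reporter, and yellowing suggests that the medium or its antifade has oxidised.

To confirm, put a drop of old and a drop of fresh mountant under separate coverslips, without tissue, and image both at your usual settings. If only the old one glows, you have your answer. If both do, try clean slides and coverslips, and clean the objective and replace any immersion oil.

Your discs may well be recoverable:

- Remove any sealant and flood the coverslip edge with PBS until it floats free, since prising it off tears discs.
- Wash three times for about ten minutes in PBS with 0.1% Triton, keeping them dark.
- Equilibrate in fresh mountant and remount. If you have none, fresh 80% glycerol in PBS is fine for imaging promptly.

If the tissue still glows, wash overnight at 4 degrees, and dissect a new batch if that fails. Mount a few reporter-negative discs alongside to show you the true background.

Don't measure signalling range from the affected images, even after background subtraction, because the haze can hide the faint tail you care about. Let the tube's owner know too, as their slides may have the same problem.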